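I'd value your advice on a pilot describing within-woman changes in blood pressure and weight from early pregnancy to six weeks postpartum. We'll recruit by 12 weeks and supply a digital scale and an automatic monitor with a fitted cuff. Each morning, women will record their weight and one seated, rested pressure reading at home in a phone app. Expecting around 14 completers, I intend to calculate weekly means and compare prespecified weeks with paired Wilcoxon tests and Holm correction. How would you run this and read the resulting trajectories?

The obvious reading is that the weekly means will trace each woman's physiological course. I'd expect pressure to dip by a few mmHg towards mid-pregnancy, climb towards term, often rise again in the first postpartum week, and then settle. Weight should increase by roughly 0.4 to 0.5 kg a week after the first trimester, drop by about 5 to 6 kg around delivery, and then fall more slowly.

What could undo that? My first thought is the single daily reading, since pressure varies from morning to morning by about as much as the changes you want to see. But if that scatter is roughly 6 mmHg, seven readings bring the error of a weekly mean down to about 2 to 3 mmHg, and averaging across 14 women reduces it further. First readings tend to run a little high, but a steady offset cancels when each woman is compared with herself on the same device.

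Are 14 women enough for the tests? If all change in the same direction, the exact two-sided Wilcoxon p value is about 0.0001, so Holm correction over a handful of comparisons leaves room. Weight changes should be clear, and the late pressure rise may well be. The shallow dip could miss significance, particularly as some of it precedes enrolment.

I'd use a monitor validated in pregnancy, require at least three or four readings per week, and index time by gestational week before birth and by time since delivery afterwards. Comparisons might use weeks 12, 20 and 36 and postpartum week 6. Plot individual curves, report paired changes with intervals, and record medication and withdrawals. Arrange prompt clinical review at 140/90, and urgent assessment at 160/110 or with warning symptoms.

The straightforward reading holds. These trajectories will fairly describe within-woman change from early pregnancy in your completers and give you variability estimates for a larger study.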